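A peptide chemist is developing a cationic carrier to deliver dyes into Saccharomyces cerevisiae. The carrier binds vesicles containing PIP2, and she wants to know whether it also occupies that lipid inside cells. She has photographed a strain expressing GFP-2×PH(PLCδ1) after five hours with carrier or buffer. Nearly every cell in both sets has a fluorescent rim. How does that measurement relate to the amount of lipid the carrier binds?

Start with what makes a rim visible. In a simple binding model, the fraction of probe on the membrane is f = L/(K + L), where L is free PIP2 and K is the probe's effective dissociation constant. A competitor acts by reducing L.

When L greatly exceeds K, f is near one and barely responds. A tightly binding probe can thus keep its place while weaker cellular partners lose theirs. When L is far below K, there is hardly any rim to lose. Between these extremes, a proportional fall in L produces the largest change. The experiment should therefore begin with PIP2 partly lowered.

1. Introduce galactose-inducible myristoylated PI3K p110α, which converts some PIP2 to PIP3. Prepare a kinase-dead control. Avoid the CAAX-anchored enzyme, which depletes too much.

2. Grow both reporter strains in raffinose, then induce with 2% galactose for five hours, with and without carrier. Adjust induction until active enzyme alone gives intermediate labeling. Everything else depends on this calibration.

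3. Count over 100 cells per group in each of at least three experiments, using a pilot to settle sample size. Record membrane spots separately, since they need not be specific to PIP2.

4. For each strain, calculate D = percentage labeled without carrier − percentage labeled with carrier. Sequestration predicts D(active) > D(kinase-dead).

5. Test the corresponding growth prediction without the probe. Spot dilutions on glucose and galactose plates containing a tolerated carrier dose. Soluble p110α, harmless alone, should increase sensitivity over kinase-dead enzyme on galactose. PLC1 overexpression should do likewise against empty vector, while Congo red should show no such interaction.

6. Measure total PIP2, because destroying the lipid also reduces L.

This model is a simplification. Probe competition is inferred in yeast, and the supporting evidence comes only from neomycin. A stronger binder might clear the rim unaided.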